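# Alexa 488 maleimide labeling abolishes Drp1's lipid-stimulated activity, and GFP impairs it at either end

To image Drp1 severing cardiolipin membranes, a small dye seems gentler than GFP. Yet about one Alexa 488 maleimide per monomer, attached to native cysteines (tenfold dye excess, one hour, room temperature), essentially abolishes lipid-stimulated GTPase activity. Membrane binding or basal activity can also be lost. Some preparations still bind, but binding alone doesn't show that they are active.

GFP impairs Drp1 at either end, and labs disagree, for unexplained reasons, on which is better. Either fusion can lose over half its basal and stimulated activity. The N-terminal fusion can lose binding and stimulation entirely despite high basal activity, or can bind and constrict liposomes alone. The C-terminal fusion can retain binding and partial stimulation but may be poorly soluble. How the labels do this damage isn't established.

These defects occur with purified human isoform 3 without adaptors. N-terminal fusions remain useful in cells, where they rescue knockouts, but rescue does not validate a probe for reconstitution. Don't assume that other isoforms, gentler or site-specific labeling, or adaptor-coated membranes avoid the problem.

1. Avoid Alexa 488 maleimide on native cysteines. C-terminal mEGFP mixed 1:1 with unlabeled Drp1 is one working option. Other candidates are N-terminal mEGFP and cysteine labeling with BODIPY-FL iodoacetamide at about two dyes per monomer. BODIPY-FL can preserve stimulated activity but raises basal activity, possibly through aggregation, and tube severing with it isn't established.

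2. Assay the probe alone, since unlabeled Drp1 in a mixture could hide its defects. Run wild type alongside, plus a mock-labeled control for dyes. Incubate 1 µM protein with 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Measure phosphate release with malachite green.

3. Incubate the probe alone for ten minutes with membrane tubes containing 25 mol% cardiolipin, wash, and look for binding.

4. For imaging, 0.5 µM C-terminal fusion mixed with 0.5 µM unlabeled Drp1 works at 25 °C. Preassemble scaffolds on the tubes with GMP-PNP, then add 1 mM GTP to trigger severing. Compare cutting with unlabeled Drp1 at matched tube radii.

Results differ between labs, so check your own preparation with steps 2 and 3 after spinning out aggregates. Use a probe for imaging only if, without any unlabeled Drp1, it both binds membranes and shows lipid-stimulated GTPase activity.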